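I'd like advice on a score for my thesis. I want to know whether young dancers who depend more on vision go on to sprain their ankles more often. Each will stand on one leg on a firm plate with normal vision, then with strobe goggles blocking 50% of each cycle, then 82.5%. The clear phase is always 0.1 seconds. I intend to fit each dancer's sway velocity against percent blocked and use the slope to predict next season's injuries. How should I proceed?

The usual approach is to fit that line and call its slope visual dependence, but this assumes your settings are doses of one thing. Frequency is 1 / (clear + opaque), so as your occlusion rises, flicker falls from 5 Hz to 1.75 Hz. Your fixed order also mixes setting with practice.

In young adults in this stance, the higher setting, given second, can fail to add sway, for reasons not yet established. If your dancers respond that way, the slope would blend an initial jump with a plateau, and your injury model would inherit that muddle.

If you need a graded response, first pilot both settings in both orders with dancers, including eyes-open and eyes-closed trials and counting failures. Require the higher setting to be reliably harder either way. Even then, counterbalance and analyze the settings as categories.

Your injury question needs only one visual challenge, which can raise sway velocity by roughly half. Choose one setting, report its occlusion and frequency, and use 100 × (strobe − normal) / normal as your predictor.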